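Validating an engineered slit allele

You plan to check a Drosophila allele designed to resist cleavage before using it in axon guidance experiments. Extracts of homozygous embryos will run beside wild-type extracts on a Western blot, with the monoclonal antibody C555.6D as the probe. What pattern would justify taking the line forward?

Possible trap: C555.6D recognises the C-terminal end. Some embryo extracts seldom show that fragment even when Slit is cut, so a cleavable allele could pass.

Check: Detection varies from lab to lab, so establish your own wild-type pattern. Inspect both the 40 and 80 kDa regions, and probe matching lanes with anti-Slit-N. An N-terminal fragment in the engineered line means that cutting persists.

Decision: Take the line forward if it retains full-length Slit and lacks both fragments, while equally loaded wild type clearly shows Slit-N.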